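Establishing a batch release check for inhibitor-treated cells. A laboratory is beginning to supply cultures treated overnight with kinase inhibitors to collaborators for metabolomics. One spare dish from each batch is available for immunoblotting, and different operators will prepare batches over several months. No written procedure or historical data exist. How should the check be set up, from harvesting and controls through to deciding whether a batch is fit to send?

Base release on loss of a phosphorylation downstream of the inhibited kinase, measured against banked controls, together with a check of cell health. Suitable markers include pPRAS40 Thr246 for AKT, pERK for MEK and pS6K Thr389 for mTORC1. The kinase's own phosphorylation can mislead, since some inhibitors increase it.

First, run three to five pilot batches across operators for each inhibitor and cell line, each with vehicle and treated dishes. Fix the seeding density, passage range, serum lot, feeding time, dose and duration, and use single-use drug aliquots. Bank pooled vehicle and inhibited lysates in aliquots at -80 °C, and establish the linear loading range. These references matter because one spare dish provides no untreated comparison, although adding a same-day vehicle well is better whenever possible.

Treat the spare alongside the shipment and harvest it when the other dishes are quenched or dispatched. Photograph it, rinse with ice-cold PBS, and lyse on ice in RIPA with protease and phosphatase inhibitors, using about 200 µl per 6 cm dish. Clear the lysate, run a BCA, and load 15 to 20 µg in duplicate beside both references. Measure the phosphoprotein, its total and a total protein stain without saturation, and normalise each band separately to the stain.

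Reasonable starting criteria are a normalised phospho signal at or below 30% of vehicle, even loading, normal morphology for that treatment, protein yield within about 30% of the treated pilots, and a current negative mycoplasma test. Record total target levels without requiring them to match vehicle, because overnight treatment can change them. For example, high doses of ATP-competitive AKT inhibitors such as capivasertib lower total AKT in some lines, so demanding a stable total could reject well-treated batches. Allow such a fall without requiring it, and check its size in the pilots. Adjust the limits so that treated pilots pass and vehicle dishes fail, fix them before the first shipment, and review after ten batches.

If the references fail, the blot is invalid and should be repeated from saved lysate. If only the sample fails, hold the batch, retest once, and reject it if confirmed. Keep a one-page record with reagent lots, timings, raw images and a second person's sign-off. Agree the quenching method with collaborators beforehand, since metabolites change within seconds and the blot cannot detect poor handling.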